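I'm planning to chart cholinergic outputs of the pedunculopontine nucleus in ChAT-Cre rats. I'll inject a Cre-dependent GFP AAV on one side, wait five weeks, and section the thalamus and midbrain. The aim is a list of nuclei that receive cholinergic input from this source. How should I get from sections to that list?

Most people would verify the injected cell bodies, then count every green fiber. But these vectors can express without Cre, and mostly correct somata don't identify each axon. In mouse serotonin tracing, some GFP axons lack serotonergic staining, probably partly through such leak. Treat that as a risk to check in your rats.

Co-stain every candidate nucleus for GFP and the vesicular acetylcholine transporter. In confocal stacks, require the marker to follow the fiber through successive planes. Report GFP-only fibers as unconfirmed, and list only nuclei whose labeled axons pass.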